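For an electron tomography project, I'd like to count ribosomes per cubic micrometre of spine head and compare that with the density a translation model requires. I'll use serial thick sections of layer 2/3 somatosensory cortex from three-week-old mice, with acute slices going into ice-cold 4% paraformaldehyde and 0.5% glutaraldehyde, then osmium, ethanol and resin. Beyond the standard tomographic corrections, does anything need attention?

Your denominator comes from chemically fixed, dehydrated heads. Those run roughly a fifth narrower than high-pressure frozen heads, despite similar postsynaptic density lengths, and tomography inherits that difference. Whether it reflects shrinkage or frozen-in swelling is unsettled.

Divide your counts by the raw head volumes, then by 1.81 times those volumes. If the model comparison comes out alike, keep the raw result. Otherwise, since labs get conflicting results, calibrate against frozen tissue from your own mice and show ribosome density with and without your factor.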